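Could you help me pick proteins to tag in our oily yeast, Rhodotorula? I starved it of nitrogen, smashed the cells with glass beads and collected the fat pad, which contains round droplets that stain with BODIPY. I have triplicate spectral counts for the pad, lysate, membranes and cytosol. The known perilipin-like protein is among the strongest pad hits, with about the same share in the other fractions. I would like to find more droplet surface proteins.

A quick reading would wrongly declare your isolation a failure or turn the perilipin ratio into a threshold. Genuine coats can be unenriched in crude material, and your intact droplets and abundant marker justify continuing.

Rank consistently detected proteins by counts per residue, normalized to each sample's total and averaged. After excluding obvious contaminants, tag mainly the leaders, including a few with flat ratios. Do not reshuffle them for starvation response or predicted anchors. This approach comes from limited algal evidence, so test a first batch against BODIPY before cloning more.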